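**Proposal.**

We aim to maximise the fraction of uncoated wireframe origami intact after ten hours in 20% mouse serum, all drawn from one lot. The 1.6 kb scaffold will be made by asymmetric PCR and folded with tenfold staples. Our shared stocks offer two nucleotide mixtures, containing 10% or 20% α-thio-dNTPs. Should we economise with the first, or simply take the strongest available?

**Review.** Variation between serum lots is the obvious worry, but you are using only one.

Picking the strongest setting can backfire when added force begins to disorder the product. For that to happen, the setting must lie beyond the optimum. With these scaffolds, folding deteriorates at 35% and is poor at 50%, possibly through weaker base pairing, even though PCR continues to work.

Your strongest mixture is only 20%, within the best range of about 15–20%, so it is the right choice. The 10% mixture barely improves on unmodified DNA, whereas 20% should raise ten-hour survival from about a quarter to about half. Use it at 200 µM total of each nucleotide, of which 40 µM is α-thio, and anneal as planned.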